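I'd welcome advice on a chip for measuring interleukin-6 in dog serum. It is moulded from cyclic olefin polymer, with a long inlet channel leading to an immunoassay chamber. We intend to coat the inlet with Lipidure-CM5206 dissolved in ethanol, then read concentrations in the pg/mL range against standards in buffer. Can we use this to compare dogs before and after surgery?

First measure how much interleukin-6 survives passage through the coated inlet. Spike serum at low, middle and high working concentrations, run it at your intended flow rate, and assay the effluent alongside aliquots that bypassed the chip. Do the same with your buffer standards and with uncoated chips, since unequal losses from serum and buffer would bias every result.

I ask because applying this polymer does not ensure a blocked surface. On PDMS, a coating from ethanol alone can leave albumin sticking as it does without treatment. There the remedy is 0.5 wt% Lipidure in 1:9 (v/v) ethanol/chloroform, which leaves less albumin behind. Whether either finding applies to your plastic, or to such a dilute protein, is an open question.

Chloroform can also attack cyclic olefin polymers. If recovery is poor, try the mixture only on a scrap chip in a fume hood, inspect for haze, cracks and separation, then dry it and repeat the recovery measurement.

Set your acceptable loss beforehand, and run the dogs' samples only with a coating that meets it.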